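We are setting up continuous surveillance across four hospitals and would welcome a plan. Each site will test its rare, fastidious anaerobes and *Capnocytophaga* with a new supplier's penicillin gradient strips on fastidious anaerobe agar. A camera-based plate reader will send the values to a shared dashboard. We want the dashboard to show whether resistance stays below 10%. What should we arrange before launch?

First establish that your system detects resistance. With Liofilchem MTS/bioMérieux strips on supplemented Brucella blood agar at a 0.5 mg/L breakpoint, about half of the penicillin resistance found by agar dilution is missed across such organisms. Your strips, medium and reader may behave differently, but a similar gap could keep the dashboard falsely below 10%.

1. Assemble a panel covering your usual genera, and include known resistant isolates.
2. Run your system and reference agar dilution from one suspension, with the same reading time and breakpoint. Cover every site, as the gap may differ between laboratories.
3. Require at least 90% agreement in category and at least 90% within one doubling dilution.
4. Divide the reference-resistant isolates that your system calls susceptible by all reference-resistant isolates, and accept at most 3%. Dividing by the whole panel would understate the problem.

Apply no correction factor to the dashboard. Until the system passes, send strip-susceptible isolates for agar dilution in batches, and use the retested rate to judge your 10% threshold.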